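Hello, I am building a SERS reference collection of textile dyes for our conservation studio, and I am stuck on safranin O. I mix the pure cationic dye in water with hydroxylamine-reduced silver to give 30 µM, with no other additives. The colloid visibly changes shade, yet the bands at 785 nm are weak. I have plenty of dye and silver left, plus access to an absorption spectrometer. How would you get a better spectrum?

Most people would add more dye, but try less first, because the dye controls aggregation. Berberine on this silver peaks near 1 µM, weakens severalfold at 10-100 µM and disappears at 0.1 µM. Safranin may peak elsewhere.

Prepare 0.1, 1, 10 and 100 µM in fresh colloid. At equal mixture ages, compare one Raman band's area and record extinction spectra, then refine around the best concentration. Let the strongest aggregate band, probably near 700 nm, guide you. Monolayer estimates are too uncertain, and overdosed colloid changes colour too.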